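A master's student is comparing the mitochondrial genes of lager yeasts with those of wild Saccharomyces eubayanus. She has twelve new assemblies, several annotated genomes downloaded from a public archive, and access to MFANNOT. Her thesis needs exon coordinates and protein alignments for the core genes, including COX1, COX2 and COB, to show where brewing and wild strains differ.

Question 1. She should begin by running MFANNOT with `-g 4`. Why, when Saccharomyces uses table 3?

Answer. Table 3 assigns AUA to methionine, and MFANNOT then counts it among the permitted starts. Yeast mitochondrial genes are not known to initiate there, yet AUA occurs often in the AT-rich DNA ahead of them. Many gene models consequently acquire a false 5′ extension. Counting genes and searching for internal stops will not expose it, because the frame is intact. Table 4 avoids this behavior in MFANNOT while retaining the same stop codons and the reading of UGA as tryptophan.

Question 2. How does she get from that run to correct proteins?

Answer. She keeps the coordinates and throws away the translations, in which CUN has become leucine and AUA has become isoleucine. She extracts each gene's exons, splices them together in order, and translates them with table 3, restoring threonine and methionine at those codons. She also changes the table recorded in her exported annotations to 3. Her yeasts have a known code. If they did not, she would infer it with Codetta or from conserved alignment positions before translating.

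Question 3. What must she check before calling a difference biological?

Answer. Every core gene should start with AUG, unless direct evidence supports an alternative. She should compare protein lengths and aligned N-termini with curated homologs, watching for overhangs that begin at AUA upstream of the conserved methionine. The downloaded genomes need identical curation, or a difference in annotation settings could pass for a difference between brewing and wild strains. To see the size of the effect, she can annotate her assemblies under both tables and compare start positions. Lastly, she must inspect for truncated genes, readthroughs and misplaced intron boundaries, all of which can survive a change of table.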